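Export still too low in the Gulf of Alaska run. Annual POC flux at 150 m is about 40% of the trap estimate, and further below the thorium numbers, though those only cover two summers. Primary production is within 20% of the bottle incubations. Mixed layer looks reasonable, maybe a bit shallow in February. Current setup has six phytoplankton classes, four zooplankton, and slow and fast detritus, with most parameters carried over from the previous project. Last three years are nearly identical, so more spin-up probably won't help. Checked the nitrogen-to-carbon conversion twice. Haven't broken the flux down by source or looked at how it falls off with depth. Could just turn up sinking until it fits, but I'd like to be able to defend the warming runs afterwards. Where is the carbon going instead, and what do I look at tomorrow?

My best bet is that the carbon is being respired above 150 m, because too much goes through small grazers and slow detritus. Tomorrow I'll close the upper 150 m carbon budget, split the flux by source and detritus class, and plot it from 50 to 500 m.

- If flux is already low at the base of the euphotic zone, routing is the likely problem. I'll check large zooplankton biomass, aggregation, and the shares of pellets and mortality entering fast detritus.
- If it starts healthy and fades quickly, I'll check sinking speed divided by remineralization rate. A 50 m length scale leaves only 14% after 100 m, whereas fast detritus should have a scale of several hundred metres. That would justify changing either rate.
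- If mixing or dissolved organics carry much of it down, I need more particle production. Missing zooplankton migration mostly bypasses traps, so it won't explain much.

Before tuning, I'll confirm that my diagnostic includes both detritus pools and sinking phytoplankton, and compare thorium only with the matching summer weeks, checking its carbon-to-thorium ratio. February mixing can wait, given the production fit.

If the budget doesn't settle it, I'll carry two calibrations into the warming runs, one adjusting routing and one adjusting attenuation. I'll also check the inherited remineralization Q10, since versions that fit equally well today can diverge under warming.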